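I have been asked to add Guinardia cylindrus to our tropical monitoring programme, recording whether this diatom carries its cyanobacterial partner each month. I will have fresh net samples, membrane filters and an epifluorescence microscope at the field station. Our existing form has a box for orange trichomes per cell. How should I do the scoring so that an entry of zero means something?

Ordinarily I would count orange trichomes on a filter, but that overlooks symbionts of other colours. Informal observations of North Pacific Hemiaulus blooms show that nearly all hosts can be occupied yet look empty, their red-fluorescing symbionts invisible on filters. I don't know whether Guinardia does this, and orange partners in neighbouring species won't tell me.

So when cells look vacant, I'll lightly crush live ones on glass, spread their contents and seek heterocyst-bearing trichomes of any colour, using transmitted light and red-passing fluorescence optics. I'll enter "none detected" only after that, with the number examined.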